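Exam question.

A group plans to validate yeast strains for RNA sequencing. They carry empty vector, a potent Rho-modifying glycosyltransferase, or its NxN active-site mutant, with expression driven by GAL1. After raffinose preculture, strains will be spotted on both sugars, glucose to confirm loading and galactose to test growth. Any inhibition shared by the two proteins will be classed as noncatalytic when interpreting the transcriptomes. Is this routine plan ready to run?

Model answer. The plan equates a local mutation and a repressed state with complete absence. Such interventions often leave some function, which becomes important if the material is plentiful or the response sensitive. Likewise, mutating the cleavage site of the protein GDF15 doesn't prevent mature-sized product appearing in every cell line, possibly because another site is cut. Its effects can then be wrongly attributed to the precursor.

Here, induced NxN may retain enough activity to inhibit growth, so catalytic effects would be labelled noncatalytic throughout the analysis.

The plan needs revising. Galactose can stop both strains without showing independence from catalysis, whereas glucose can reveal inhibition by wild type alone, probably because GAL1 leaks. Keep fresh transformants in selective glucose, since raffinose relieves repression and may select suppressors. Control loading by matching cultures at OD600 1.0, then spot fivefold dilutions on both sugars. Compare wild type with NxN on glucose first, taking a wild-type defect as support for catalytic dependence. Measure the mutant's activity in vitro before treating it as inactive in the sequencing experiment.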